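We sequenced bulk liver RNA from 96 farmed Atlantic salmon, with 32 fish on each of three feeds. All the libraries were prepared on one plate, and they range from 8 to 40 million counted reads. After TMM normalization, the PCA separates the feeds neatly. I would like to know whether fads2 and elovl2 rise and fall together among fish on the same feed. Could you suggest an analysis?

The fivefold spread in library size matters, even on one plate. Many genes' counts do not grow in proportion to it, so one factor per fish can leave trends that create or conceal correlations. A tidy PCA cannot exclude this.

First, compute L, the log total of each fish's filtered raw counts, and take every normalized gene's Spearman correlation with it. Without dependence, about 95% should lie within ±2/√96, or ±0.20. Plot both target genes against L. If dependence is negligible, keep TMM.

Otherwise, apply RUV-III:

1. Within each feed, average the log raw counts of the three largest libraries, and separately the three smallest.
2. Subtract each pair's mean, and take the resulting matrix's top k right singular vectors as the rows of α.
3. Choose control genes, starting with housekeeping genes unaffected by feed. With their centred log counts Yc and their columns αc, estimate W = Yc·αcᵀ(αc·αcᵀ)⁻¹.
4. Subtract Wα from the full log count matrix, then correlate within feeds.

Use the smallest k that clears the trends while preserving feed differences. Any biology that tracks library size may also be lost.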